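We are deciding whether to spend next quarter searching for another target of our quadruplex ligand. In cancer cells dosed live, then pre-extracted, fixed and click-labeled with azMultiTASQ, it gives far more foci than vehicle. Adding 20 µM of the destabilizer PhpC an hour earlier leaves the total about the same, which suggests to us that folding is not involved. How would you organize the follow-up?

PhpC can generate extra foci by itself in this assay, particularly cytoplasmic ones, so equal totals may conceal a weakened ligand effect. Evidence is limited, so check this before changing direction. Repeat with vehicle (V), ligand (L), PhpC alone (P) and both (PL), scoring each compartment separately. Calculate R = (PL/P)/(L/V) per experiment and test log R across repeats. If the ligand still raises counts, R is below one, and PL − P is less than L − V without saturation, folding remains a plausible explanation and I would postpone the search.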